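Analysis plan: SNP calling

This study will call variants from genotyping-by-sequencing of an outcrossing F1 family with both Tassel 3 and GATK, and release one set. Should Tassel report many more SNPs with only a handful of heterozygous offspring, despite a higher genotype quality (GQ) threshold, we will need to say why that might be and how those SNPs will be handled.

Such an excess is known in cassava, where Tassel 3 can exceed GATK 3.4 about thirtyfold in spurious SNPs while matching it at segregating markers. Neglect of base qualities and overconfidence in a few stray, good reads are both candidate explanations, and our analysis will test neither.

We will exclude unrelated samples, repeats and fixed non-reference sites, and require a call rate of about 80% after GQ filtering. Errors will be defined by each site's heterozygous fraction (Ho) and minor allele frequency (MAF):

- At Ho <0.2, the presumably monomorphic class that marker comparisons omit, they are all minor-allele calls.
- At Ho 0.2–0.8 and MAF ≤0.37, they are minor-allele homozygotes.
- At Ho 0.2–0.8 and MAF >0.37, they are homozygous parents.
- At Ho >0.8, they are homozygous offspring.

These definitions rest on inheritance, without verification by separate genotyping. GQ thresholds will be varied to equalise the callers' numbers of calls across the middle classes. If the selected caller has several times more low-Ho SNPs, or both have many, we will withhold those sites from release.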